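Dear colleague,

You might dismiss an antibody against HIV-infected cells if it lowered viral RNA no further than its control. But both cultures also receive a virus-reactivating drug, which in some donors depresses the final readout itself, possibly by depleting responsive cells. There may be little left to remove.

Likewise, the buffer used to open leaf pores contains enough calcium to trigger nuclear calcium spikes in the cells that form them, by an unknown route. A hormone's signal gets lost among them. Each baseline is already doing what the treatment should do.

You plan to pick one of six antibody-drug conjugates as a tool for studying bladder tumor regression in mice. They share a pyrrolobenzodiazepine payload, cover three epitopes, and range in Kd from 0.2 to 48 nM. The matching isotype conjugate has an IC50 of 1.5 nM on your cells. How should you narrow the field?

Your isotype is another busy baseline, killing cells probably through pinocytosis or freed drug. At 1.5 nM your weakest binder occupies about 3% of its target, so a viability comparison could wrongly condemn it. And unlike the buffer's calcium, the payload has to stay.

Even a pass/fail comparison can cost you the conjugate that would work best in mice. Shortlist on internalization and specific binding after conjugation, preserving a spread of affinities. Then compare xenografts, isotype included, at matched loading and molar dose, stepping down threefold. Allow at least three weeks for clearance differences to emerge, and six to seven for regrowth, before you pick.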